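A measurement that sorts things along one axis will merge any two that land at the same point.

In magnetic resonance spectra of the brain, one peak is conventionally assigned to myo-inositol. In mouse lumbar spinal cord it probably comes mostly from glycine, which resonates at almost the same position. Carrying over the brain convention can credit a rise to the wrong molecule.

Microbiologists meet this when counting large plasmids on gels. A circle opened by a nuclease can settle on the band of a similarly sized linear plasmid, and two are counted as one. In both fields, a familiar signal conceals a second contributor.

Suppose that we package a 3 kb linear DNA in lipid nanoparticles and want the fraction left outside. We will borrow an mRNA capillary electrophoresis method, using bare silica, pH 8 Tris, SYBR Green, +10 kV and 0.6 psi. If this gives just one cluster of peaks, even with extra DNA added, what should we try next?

Arrival time is the only evidence of identity here, and anything sharing an arrival time is counted together. Stained particles may be covering free DNA as the linear plasmid's band covers the opened circle. Assigning the whole cluster to particles would overstate encapsulation.

Under these conditions free mRNA resolves, but free plasmid travels with DNA-loaded particles. For linear DNA, that overlap is a suspicion worth testing with the separation that works for plasmid. Rinse the capillary for one minute with a dynamic neutral coating, instead of NaOH, to suppress electroosmotic flow. Then apply −10 kV with 0.6 psi forward pressure, which brings free plasmid out well before the particles. Run the linear DNA alone and spiked into intact particles. If the method transfers, an early peak should match the standard and grow in proportion to the spike.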